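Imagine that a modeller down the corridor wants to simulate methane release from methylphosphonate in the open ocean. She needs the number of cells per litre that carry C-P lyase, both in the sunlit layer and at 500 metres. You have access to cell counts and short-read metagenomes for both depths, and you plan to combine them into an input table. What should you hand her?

The standard move is to count phnJ, convert it to a fraction of genomes and multiply by the cell count. The trouble is that another, equally necessary subunit can give her a very different ocean. In much of the surface ocean, short reads yield about ten times more phnJ than phnI after normalization. Pool samples globally, go down to the mesopelagic, and phnJ and phnM climb a little while phnI drops. Your choice of gene could set both the size of her methane source and where it sits. And yes, this happens with curated references and a separate cutoff for each gene.

So here is what you do. First, count phnI, phnJ and phnM in every sample. They almost always travel together in reference genomes, so they ought to tell one story.

Second, divide each gene's hits by its length and by its mean copy number in carriers. Divide that by the average hits per unit length of recA, atpD, tufA, gyrB and hsp70.

Third, and this matters most, put the three side by side. Are they about the same size? Do their best hits belong to the same organisms? Do they move the same way with depth?

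If one lineage accounts for a surplus, run about a hundred of its reads against a general protein database. Ask whether its genomes have the partner genes, and whether your references include them. Then try dropping demonstrably false hits or supplying missing references, and recount. That may not reconcile them. And please don't just pick the smallest number, because it could be an undercount.

Finally, multiply by the cell counts, taking one genome per cell. Where the genes agree, hand her one carrier density. Where they conflict, hand her three, tell her that input is unresolved, and have her run the model with each.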